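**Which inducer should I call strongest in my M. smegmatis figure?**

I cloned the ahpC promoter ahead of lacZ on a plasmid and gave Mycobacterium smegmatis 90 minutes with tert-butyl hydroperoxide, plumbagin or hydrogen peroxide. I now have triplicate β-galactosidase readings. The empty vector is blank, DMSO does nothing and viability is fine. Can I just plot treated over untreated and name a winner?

**Accepted answer**

Get transcript data first. Your compounds may be knocking out LacZ while they induce it, and there is no reason they would do so equally. None of your controls addresses that, since living cells can contain dead enzyme. Washing won't bring it back.

Repeat with three independent cultures, taking RNA and lysate from every flask. Run RT-qPCR for lacZ, native ahpC and 16S rRNA, making sure 16S holds steady. You need no-RT wells because plasmid DNA also amplifies. Take ΔCt = Ct(target) − Ct(16S), and, if your primers are close to fully efficient, plot 2^(ΔCt control − ΔCt treated). Show the enzyme ratios alongside, but pick your winner from the RNA.

Before interpreting those enzyme ratios, give untreated lysate 90 minutes with each compound or solvent, leaving out mercaptoethanol until the assay. Also dose an operator-deleted or constitutive fusion and compare its activity with its lacZ mRNA. A reproducible loss in either test disqualifies activity at that dose. Published support for the damage is limited, so your own checks matter.

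Don't blame every gap on damage, though. LacZ made before treatment also flattens short-term induction.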